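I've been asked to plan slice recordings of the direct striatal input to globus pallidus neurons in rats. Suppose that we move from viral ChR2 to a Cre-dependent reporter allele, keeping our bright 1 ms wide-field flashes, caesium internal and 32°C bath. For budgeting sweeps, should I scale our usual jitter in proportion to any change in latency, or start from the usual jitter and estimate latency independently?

The first option ties the spread of a measurement to its average. That fails when the extra time is identical on every repeat, because all the values slide along together.

Changing the opsin's source could add just such a wait, probably through lower expression bringing axons to threshold later. Scaling would then overstate jitter, and I'd budget for sweeps I don't need.

I'll take the second option. At mouse dopamine axon synapses in striatum, strong flashes can give later currents with a reporter allele, with similarly low jitter. For rat pallidum that's only a suspicion, so I'll pilot both routes at matched light power. For each cell I'll take the mean and standard deviation of single-sweep onsets. If the pattern carries over, the means should shift and the standard deviations should overlap.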